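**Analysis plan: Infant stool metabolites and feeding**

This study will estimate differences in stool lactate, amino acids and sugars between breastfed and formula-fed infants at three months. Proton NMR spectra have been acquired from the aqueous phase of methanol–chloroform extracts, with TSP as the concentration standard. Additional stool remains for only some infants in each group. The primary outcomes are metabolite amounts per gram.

Raw integrals may include broad, infant-specific background that mimics a feeding effect despite sharp lines and normalization. We will therefore inspect equally scaled overlays at 1–5 ppm and compare between-peak heights across groups. Unless baselines are flat and consistent, correction will precede quantification.

Fecal water from both groups' spare stool will provide references after passage through 3 kDa filters (ten prior rinses; 14,000 × g, 30 minutes, 4 °C).

Each phased extract spectrum y will become z(i) = y(i) − min[y(i−n), …, y(i+n)], where n is width W divided by hertz per point. The mean of z's signal-free first sixteenth will then be subtracted. We will explore widths around 175 Hz and fix, for all infants, whichever best matches the reference baselines. The broadened water region will be omitted.

We will confirm that baselines converge and report raw and corrected integrals. Findings must hold at adjacent widths and in separately analyzed filtrates. Because validation is sparse and comes from animals, standard additions will check the principal metabolites.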